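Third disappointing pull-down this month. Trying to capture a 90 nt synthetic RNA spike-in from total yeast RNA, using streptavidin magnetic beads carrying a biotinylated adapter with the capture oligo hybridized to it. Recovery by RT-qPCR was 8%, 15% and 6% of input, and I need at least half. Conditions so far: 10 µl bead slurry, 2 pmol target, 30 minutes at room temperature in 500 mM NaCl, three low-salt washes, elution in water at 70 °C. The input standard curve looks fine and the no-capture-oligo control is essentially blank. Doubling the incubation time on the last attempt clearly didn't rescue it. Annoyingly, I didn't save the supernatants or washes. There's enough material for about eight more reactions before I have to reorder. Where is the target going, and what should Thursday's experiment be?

My best bets are that the target leaves in the low-salt washes, since either duplex can melt and release it, or never binds, because the site is folded or the beads have too few accessible capture oligos. Streptavidin beads loaded through an adapter can offer far fewer usable sites than their nominal capacity, so 2 pmol might saturate yours, though that needs checking for RNA capture. Poor elution is less likely. Without the fractions, you can't yet distinguish them.

On Thursday, use five reactions. Run your current protocol as the reference, and a second with all washes in cold 500 mM NaCl. For the third, heat the RNA with 10 pmol each of adapter and capture oligo to 70 °C for three minutes, cool slowly in binding buffer with EDTA, then add beads and wash as usual. Combine both changes in the fourth. Check that the beads' biotin capacity exceeds the adapter added. For the fifth, use your current protocol with only 0.1 pmol target.

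Save the unbound fraction, every wash, the eluate and a second elution at 85 °C. Dilute everything at least 100-fold for RT-qPCR, which these amounts easily allow. Include input spiked with capture oligo, since it co-elutes and could block reverse transcription, faking low recovery.

Target in the washes means keeping the salt up, while unbound target calls for solution annealing or a different capture site. Much higher percentage recovery at 0.1 pmol points to saturation, so use more beads or less target. If the fractions don't add up to the input, suspect degradation or tube losses and use RNase inhibitor and low-binding tubes. Confirm the winner with your remaining reactions, or fall back on a longer, directly biotinylated capture oligo.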